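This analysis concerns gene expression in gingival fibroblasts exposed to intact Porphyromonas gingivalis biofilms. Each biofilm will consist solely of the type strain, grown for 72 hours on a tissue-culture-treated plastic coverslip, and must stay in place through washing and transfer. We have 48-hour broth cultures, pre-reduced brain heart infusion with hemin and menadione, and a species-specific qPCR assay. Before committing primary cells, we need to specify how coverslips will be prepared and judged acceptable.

Seed at a final A600 of 0.01. The volume of PBS-washed stock is 0.01 times the final volume, divided by the stock A600. Incubate anaerobically, renew about three-quarters of the medium daily, and finish with one gentle PBS rinse.

A density of 0.1 to 0.3 might seem safer for a slow grower that is repeatedly fed. However, such inocula can reduce or abolish biofilm formation, while the light one establishes despite the feeding.

Support for this pattern comes from a single laboratory, and no failure threshold is known. We will therefore verify it with three independent cultures, each seeded at 0.003, 0.01, 0.03, 0.1 and 0.3. The deciding measure will be crystal violet left on rinsed coverslips after subtraction of a medium-only blank. We will use qPCR only as supporting evidence, because it also detects dead cells and extracellular DNA.

If a batch has bare coverslips and turbid wells, our first adjustment will be a lower inoculum. If the wells are clear too, we will examine viability and anaerobic conditions.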